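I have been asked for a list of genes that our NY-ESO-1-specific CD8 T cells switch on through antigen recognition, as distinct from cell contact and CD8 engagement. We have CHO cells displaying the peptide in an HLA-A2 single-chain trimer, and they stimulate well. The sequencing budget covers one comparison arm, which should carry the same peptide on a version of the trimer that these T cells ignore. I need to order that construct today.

I should order V152E, numbered from the mature heavy chain. The familiar hotspot mutation K66A can leave residual recognition, which would subtract real antigen-driven genes from my list. It can also lower surface expression despite the tethered peptide. V152E can silence unrelated TCRs while preserving expression and CD8 function, but the evidence covers few specificities. Before collecting RNA, I will therefore match mutant and wild-type clones at high HLA-A2 levels and require CD107a, IFN-γ and TNF to stay at untransfected background after three hours of coculture.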